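A protein carrying a histidine tag should stick to a nickel column. Fuse it to a positively charged peptide, however, and much of it may run straight through, although it is dissolved and plentiful. One possible explanation is that the tag is tucked out of reach. Any method that grips a molecule by one handle can mistake an inaccessible handle for a missing molecule.

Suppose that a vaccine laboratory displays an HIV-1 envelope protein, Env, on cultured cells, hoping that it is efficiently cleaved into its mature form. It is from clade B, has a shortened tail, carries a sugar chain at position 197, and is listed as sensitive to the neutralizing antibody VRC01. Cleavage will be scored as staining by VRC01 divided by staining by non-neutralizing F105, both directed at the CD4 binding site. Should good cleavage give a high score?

This score also hangs on one handle, and covering it would weaken the signal however much protein was there. The antibodies correspond to the nickel, and the CD4 binding site to the tag. Here a cover is known: the sugar at 197 can shield the site, leaving both antibodies near background. The score may therefore be low, and a good candidate discarded.

A well-expressed, well-cleaved Env can barely stain with VRC01 even though that antibody neutralizes it. Detergent treatment helps the column, but this cover is part of the molecule, so the answer is to look elsewhere on it. Measure expression with 2G12 and PGT121, which bind outside the site. Subtract mock-cell background, then divide the signals of cleavage-dependent PGT151 and of F105 separately by the expression signal. Keep the Env if PGT151 is strong and F105 weak, whatever VRC01 shows.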